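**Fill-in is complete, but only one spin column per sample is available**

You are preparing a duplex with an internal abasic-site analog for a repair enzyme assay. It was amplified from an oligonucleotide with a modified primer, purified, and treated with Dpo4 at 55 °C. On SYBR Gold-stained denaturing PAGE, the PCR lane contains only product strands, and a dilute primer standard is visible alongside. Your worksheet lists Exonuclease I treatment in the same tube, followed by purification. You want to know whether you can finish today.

A lane containing only product strands arises when PCR has incorporated essentially all of the primers. The visible standard confirms that the gel retained short oligonucleotides and that the stain could reveal a small amount.

An additional column is needed before digestion when primers remain or nobody has looked for them. In those cases, cooling to 37 °C can let primers pair, and Dpo4 can use the remaining dNTPs to turn them into dimers that Exonuclease I cannot degrade. Here the primers are undetectable, so follow the worksheet. One column per sample is enough.

1. Cool the fill-in reaction and set aside a small aliquot for comparison.
2. Add Thermolabile Exonuclease I directly, at 0.5 µl for every 100 µl. The reaction buffer is compatible and does not need changing.
3. Incubate the mixture for 4 minutes at 37 °C.
4. Transfer the tube to ice, and leave it there while the block warms to 80 °C.
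5. Return the tube to the block for 1 minute to inactivate the exonuclease.
6. Purify the DNA on your column, using two washes.
7. Elute with 10 mM Tris-HCl, pH 8.0.
8. Examine the eluate and the reserved aliquot on both native and denaturing gels. Look for full-length DNA with no primer and no new shorter species. If that is what you see, the duplex is ready for the repair assay.

Gel extraction is unnecessary for this preparation because the starting template was an oligonucleotide. A plasmid template would have survived the exonuclease and needed separate removal.

Experience with direct digestion is qualitative, and no safe primer concentration has been defined. Keep the sensitive gel as part of each new preparation, particularly after changing the primer pair, primer amount or cycle number. For the present batch, that check is already done and you can finish today.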